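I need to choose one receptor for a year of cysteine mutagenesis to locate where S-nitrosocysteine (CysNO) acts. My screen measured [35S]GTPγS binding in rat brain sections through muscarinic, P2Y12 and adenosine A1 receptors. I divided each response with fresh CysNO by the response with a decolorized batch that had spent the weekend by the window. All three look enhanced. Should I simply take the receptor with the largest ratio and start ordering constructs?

Each ratio comes from two treatments, and either can move it. Aged CysNO can nearly abolish stimulated binding, making even inhibited receptors look enhanced. Evidence for this is limited, so test your batch before ordering. Run aged stock, fresh donor, pH-matched vehicle and untreated sections together, subtracting each treatment's own basal. If aged stock suppresses everything, including A1, discard those ratios. Rank fresh-donor responses against untreated ones instead. Choose a receptor whose effect recurs with fresh S-nitrosoglutathione and disappears with 1 mM dithiothreitol during labeling, remembering that the modified protein could lie downstream.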